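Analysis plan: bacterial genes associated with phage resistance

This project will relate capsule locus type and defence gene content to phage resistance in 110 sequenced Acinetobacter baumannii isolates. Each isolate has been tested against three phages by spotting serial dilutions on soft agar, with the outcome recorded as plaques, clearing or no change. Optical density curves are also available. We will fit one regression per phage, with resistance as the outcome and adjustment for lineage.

Outcome labels will be verified before modelling, because lawns and growth curves can both miss replication and so misclassify hosts as resistant. Every pair lacking discrete plaques will be cultured in triplicate broth for three days, starting near 10^4 PFU/ml, with two daily 1:100 transfers. Filtrates will be titred on a separate strain that supports plaques. Detectable final titres well above the expected 1 PFU/ml carryover will count as replication, provided known-host, phage-only and bacteria-only controls behave properly. Only pairs negative in both assays will be coded "no infection detected". Lawn and liquid outcomes will be modelled separately.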